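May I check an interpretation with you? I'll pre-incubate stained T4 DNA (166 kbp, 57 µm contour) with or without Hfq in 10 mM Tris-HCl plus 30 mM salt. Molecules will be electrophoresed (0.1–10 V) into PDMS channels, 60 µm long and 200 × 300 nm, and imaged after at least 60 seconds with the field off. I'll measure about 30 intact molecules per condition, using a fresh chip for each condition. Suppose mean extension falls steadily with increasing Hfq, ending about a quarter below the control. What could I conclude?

My first question is whether the molecules still remember being pulled into the channels. Entry can stretch or compress DNA, and if Hfq changed the recovery rate, a loading effect could resemble a change in equilibrium size. For T4 DNA in channels this wide and a water-like buffer, though, I would roughly estimate relaxation times of a few seconds. Sixty seconds allows many of those, so leaving a 25% difference would require recovery to slow by around an order of magnitude or more. Folded entry can last longer, and protein bridges might stabilise it, but folds show up as distinctly brighter segments. A steady shift in extension with dose fits ordinary compaction better. Comparing early and late frames would reveal any remaining drift, and I expect little.

I also wonder whether Hfq could displace an intercalating stain, shortening the contour without compacting the coil. Bare DNA of 166 kbp at 0.34 nm per base pair is about 56.4 µm long. With your stated contour of 57 µm, losing all the dye would remove only about 1%, far short of a quarter.

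Could shorter molecules simply be fragments? Breakage would have to increase with Hfq and repeatedly escape your selection of intact molecules. Fragments carry less total fluorescence, whereas compacted molecules become brighter per unit length, so I see little reason to favour that explanation.

I would conclude that Hfq compacts nanoconfined DNA in a concentration-dependent way, reducing its relaxed extension along the channel by about a quarter at the highest concentration tested, in this buffer and these 200 × 300 nm channels. That is moderate, progressive compaction, with no evidence in these means of an abrupt collapse into a condensed globule. It is consistent with Hfq bridging DNA segments, but extension alone cannot separate bridging from bending or reduced electrostatic repulsion.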